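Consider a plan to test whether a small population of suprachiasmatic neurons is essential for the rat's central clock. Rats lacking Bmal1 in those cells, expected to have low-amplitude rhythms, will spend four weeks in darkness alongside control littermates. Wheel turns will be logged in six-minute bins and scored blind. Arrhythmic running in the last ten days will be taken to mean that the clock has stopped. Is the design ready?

The design lets one voluntary behaviour speak for the oscillator behind it. Once timing signals are weak, their outputs need not fail together, and the assay that looks cleanest in healthy animals may lose the rhythm while others retain it. Relying on running could thus exaggerate the defect, making cells that strengthen the rat's clock appear indispensable to it.

The warning comes from mice without Bmal1 in vasopressin neurons. Most remain weakly rhythmic under motion sensors, yet their wheel rhythms can dissolve after 10–20 days in darkness. No mechanism is established, and results vary from laboratory to laboratory, so a similar discrepancy in rats is only a possibility that needs checking.

Before starting, add motion or temperature recording to every cage, and include a parallel group without wheels. Analyse the first and last ten days separately by chi-square periodogram, checking that controls remain rhythmic and mutants keep running enough to score. If another readout still cycles, report a loss of wheel rhythm only. If all fail, examine the nucleus itself, for example by cell-specific fiber photometry, before saying that its clock has stopped.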